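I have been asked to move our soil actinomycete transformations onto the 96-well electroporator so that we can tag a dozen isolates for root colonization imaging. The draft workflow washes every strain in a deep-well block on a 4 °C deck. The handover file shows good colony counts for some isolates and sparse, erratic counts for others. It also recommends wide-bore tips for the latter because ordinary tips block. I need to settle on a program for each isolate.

Most people would begin with a voltage gradient across the plate. However, blocked tips make me suspect clumps, and then each well would receive a different number of cells, many probably shielded from the DNA. I could easily mistake that scatter for a voltage effect. The chilled deck may itself be causing the clumping.

I will therefore divide each difficult culture between two blocks before any cooling. One gets cold washes, and the other gets room-temperature washes, with three in water and one in 10% glycerol. I will inspect each resuspension and check the final ones by microscopy. After matching densities, I will chill both blocks equally and pulse at once on a single program, reserving wells without DNA.

My score will be colonies divided by both the micrograms added and the fraction plated. Warmer washing has only been supported here by experience with one Nocardia strain, so I need independent cultures to agree before assigning temperatures. Isolates that remain smooth and already yield well can stay on the cold deck.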